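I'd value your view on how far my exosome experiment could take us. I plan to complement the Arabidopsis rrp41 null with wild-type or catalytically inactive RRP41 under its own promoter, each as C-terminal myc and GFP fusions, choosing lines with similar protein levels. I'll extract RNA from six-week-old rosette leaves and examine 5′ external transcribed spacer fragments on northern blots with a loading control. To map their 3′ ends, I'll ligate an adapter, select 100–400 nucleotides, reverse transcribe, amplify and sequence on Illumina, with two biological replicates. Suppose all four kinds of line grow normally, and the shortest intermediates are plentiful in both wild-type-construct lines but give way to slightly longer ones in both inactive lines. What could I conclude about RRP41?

Let's start with what differs between the lines. We have no endogenous RRP41, similar protein levels and the same shift with two different tags, so an insertion effect or tag peculiarity is a poor explanation. Could the mutation instead damage the whole exosome? We would need a defect large enough to change these fragments yet mild enough to rescue a lethal null to normal growth. Gross misassembly is therefore unlikely. A subtle effect on RNA passage to another nuclease remains possible, but losing the last few nucleotides of trimming is just what we would expect from disabling the catalytic site.

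Next, could the library create the shift? Ligation and amplification favour some ends over others, and size selection hides anything outside our window. However, those biases apply to every genotype, and we already recover the shortest species from the wild-type constructs. They could distort proportions, but would hardly remove that species from only the inactive lines. We should separate untemplated tails from encoded sequence when mapping, so that longer really means less trimmed, and the northerns give us a ligation-independent check wherever they resolve the species.

So we could conclude that RRP41's catalytic activity contributes to trimming these 5′ external transcribed spacer fragments in leaves and is needed to produce the shortest intermediates efficiently, most simply by removing those nucleotides itself. Other nucleases do not fully substitute at that step. We could also say that catalysis is dispensable for normal growth under these conditions, although the protein is essential. We would not yet have shown that it degrades the bulk of the spacer or is needed to make mature rRNA.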